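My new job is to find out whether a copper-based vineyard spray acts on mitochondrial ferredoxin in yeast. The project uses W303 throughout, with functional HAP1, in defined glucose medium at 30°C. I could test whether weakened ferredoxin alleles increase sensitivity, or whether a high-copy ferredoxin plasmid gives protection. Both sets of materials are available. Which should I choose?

One option subtracts from a well-supplied system, and the other adds to it. Where supply already exceeds demand, additions tend to go unnoticed. I am reminded of Trichoderma, in which improved enzyme secretors can be indistinguishable from their parent as germlings, probably because the altered machinery becomes limiting only during heavy secretion.

W303's mitochondria may be similarly underworked. The plasmid could then do nothing even if the spray does attack ferredoxin, and I would wrongly look elsewhere. A weakened allele should eat into the margin and let damage show.

With a simple copper salt, overexpression protects BY4741, whose respiratory regulator Hap1 is defective, but neither W303 nor BY4741 given functional HAP1. Weakened alleles, however, sensitize even W303. A formulated spray might behave differently, so I cannot count on the outcome.

I will take the alleles, comparing them with their parent at a dose that barely inhibits it, alongside untreated cultures, in three independent experiments. If I later want rescue as supporting evidence, I will pilot the plasmid in BY4741 beside W303. I won't improvise a sensitive host by deleting SOD2, because extra ferredoxin then worsens copper toxicity.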